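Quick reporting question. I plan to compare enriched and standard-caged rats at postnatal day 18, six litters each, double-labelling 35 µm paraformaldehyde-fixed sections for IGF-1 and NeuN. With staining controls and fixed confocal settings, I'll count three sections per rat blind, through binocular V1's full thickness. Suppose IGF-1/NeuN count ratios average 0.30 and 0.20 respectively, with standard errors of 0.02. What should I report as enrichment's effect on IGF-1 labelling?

Since your result is a ratio, the first thing to consider is whether housing could move the NeuN count. To turn 0.20 into 0.30 with no change in IGF-1-positive cells, enriched rats would need a third fewer countable neurons. Both groups are the same age, cortical neurogenesis is long finished, and most developmental cell death is over by day 18, when NeuN labelling is well established. Enrichment might thicken the cortex and spread cells out slightly, but that dilutes both counts in the same fields and cancels, as does tissue shrinkage. Counting the full thickness also guards against sampling different layers. A denominator shift of that size is implausible, and your raw NeuN counts will let you show this.

What does not cancel is the detection threshold, because NeuN is generally bright while IGF-1 staining is graded. A modest rise in IGF-1 per cell could carry many cells over your cutoff. With matched processing, staining controls and fixed settings, that would still be a real difference in labelling. It just means that 50% more positive cells need not represent 50% more protein, or tell you whether the peptide was made locally or taken up.

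Report that enrichment raised the ratio of IGF-1-positive to NeuN-positive cells in binocular V1 at day 18 from 0.20 ± 0.02 to 0.30 ± 0.02 (mean ± SEM). That is an increase of 0.10, or ten more labelled cells per hundred neurons, about 50% in relative terms. Taking those errors as calculated across the six litters per group, the difference has a standard error of about 0.028 and a 95% confidence interval of roughly 0.04 to 0.16. If your numerator includes only double-labelled cells, you can state it as a rise from 20% to 30% of neurons being IGF-1-immunoreactive.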